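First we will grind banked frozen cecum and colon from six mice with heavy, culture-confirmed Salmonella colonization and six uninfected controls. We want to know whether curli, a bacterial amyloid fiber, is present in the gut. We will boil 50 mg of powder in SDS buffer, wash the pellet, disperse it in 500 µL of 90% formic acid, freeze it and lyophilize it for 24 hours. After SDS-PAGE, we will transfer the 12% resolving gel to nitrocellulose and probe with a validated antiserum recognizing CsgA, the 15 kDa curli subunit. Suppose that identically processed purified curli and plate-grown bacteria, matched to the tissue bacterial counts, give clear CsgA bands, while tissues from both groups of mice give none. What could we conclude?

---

A blank lane could simply mean too little antigen, but your count-matched bacteria give a clear band. That largely settles sensitivity, provided gut bacteria make about as much curli per cell as plate-grown ones. Lower production could still be missed. Degradation during banking or loss in the SDS wash worries me less, because assembled curli resists proteases and boiling SDS and should stay in the pellet.

That same toughness matters at the next step, though. CsgA only runs at 15 kDa if formic acid has taken the fiber apart. In your controls, the acid meets fairly accessible fibers. In the gut samples, it meets the insoluble remains of 50 mg of tissue, where curli may be embedded in matrix, mucus and digesta. There is plenty of acid by weight, but one exposure may not free subunits from shielded or cross-linked fibers. Identical processing therefore doesn't guarantee equal recovery, and neither positive control tests this.

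Any fibers that survived would be far too large to enter a 12% gel. They would stay in the well or stacking gel, and you are transferring only the resolving gel. Infected tissue could thus contain abundant curli that never reaches the membrane, and it would look exactly like uninfected tissue while both positive controls worked. I can't say that this will happen, but it is a substantial risk.

You could conclude only that this extraction released no detectable CsgA monomer, and I am confident that this falls short of showing curli is absent. Before using the remaining powder, I would make two changes on a few aliquots from both groups. Transfer the whole gel with the wells and stacking portion attached, and compare one round of formic acid and lyophilization with about three. Signal in the wells of infected samples alone, shifting to 15 kDa with further treatment, would be strong evidence that curli was there all along.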